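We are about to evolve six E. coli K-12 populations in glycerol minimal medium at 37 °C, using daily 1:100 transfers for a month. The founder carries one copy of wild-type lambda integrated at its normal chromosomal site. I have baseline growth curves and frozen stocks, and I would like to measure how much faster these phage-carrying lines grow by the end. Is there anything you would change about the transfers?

Keep your transfers as planned. Passaging readily loses unselected phages such as M13 that live outside the chromosome, probably because some daughters receive no copy. Those cultures benefit from about 1% uninfected ancestor at each transfer. Your lambda is integrated, so it is copied and inherited with the chromosome, and added cells would only introduce unwanted gene flow.

Dilute 1:100 daily and freeze samples weekly. At the end, revive the founder and evolved lines, acclimate them to the glycerol medium, and compare their growth rates in the same run.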